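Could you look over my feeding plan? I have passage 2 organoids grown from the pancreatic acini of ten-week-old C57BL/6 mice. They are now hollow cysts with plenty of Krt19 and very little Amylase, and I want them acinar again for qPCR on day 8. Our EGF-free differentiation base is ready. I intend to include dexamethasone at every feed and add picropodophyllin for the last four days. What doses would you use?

Give 10 µM dexamethasone and 0.2 µM picropodophyllin together on days 0 and 2, then remove both on day 4. Replace the medium completely with base lacking the two drugs, repeat that feed on day 6, and harvest on day 8.

Both compounds start the return to acinar identity, but they hinder the maturation that follows. After day 4, dexamethasone lowers Amylase and Cpa1 mRNA, and picropodophyllin lowers at least Amylase. Your plan would supply both just when enzyme expression should climb most strongly.

Alongside the pulsed wells, keep some in base alone and some on both drugs throughout. Collect RNA on days 0, 4 and 8, and choose the schedule by Amylase and Cpa1. Krt19 and Mki67 fall with either drug schedule, so those markers can make a poorly matured culture look successful.

Expect partial recovery, and use your cells soon, because the response weakens with passage. The timing evidence is limited and four days may not be optimal, so check the gain in cultures from several mice.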